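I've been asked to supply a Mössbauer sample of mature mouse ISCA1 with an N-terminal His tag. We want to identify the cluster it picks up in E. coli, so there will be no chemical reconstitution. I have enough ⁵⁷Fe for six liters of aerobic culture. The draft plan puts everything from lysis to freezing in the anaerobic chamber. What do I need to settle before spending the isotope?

The chamber could cost me the sample. This construct can precipitate during anaerobic purification, while in air it comes out with nearly one [2Fe–2S] cluster per dimer. If borderline solubility is to blame, temperature and concentration could matter too, so I'll record them. Loading and transfer aren't consistent across labs, which makes an unlabeled pilot worthwhile.

First, I'll induce with 0.5 mM IPTG overnight at 20 °C and halve the pellet. One half goes to the bench and the other to the chamber, on the same schedule and at the same temperature.

Second, I'll sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. After clarifying at 4 °C, I'll load Ni-NTA equilibrated in that buffer minus DTT and PMSF, and elute with 200 mM imidazole.

Third, I'll look for bands at 320 and 420 nm, a little under one iron and one sulfide per monomer, and transfer to apo-ferredoxin. That assay can be anaerobic for either half.

Fourth, I'll overlay the spectra before counting milligrams, since a protein can stay loaded with a cluster that air has changed. A mismatch sends me to the chamber. A match sends me to whichever route gives more soluble, loaded protein. Having only the bench sample means I need independent evidence of cluster type.

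For that evidence, I'll reserve isotope for whole-cell Mössbauer samples of induced and uninduced cultures. This protein's cluster is already [2Fe–2S] in aerobically grown E. coli, so that is what I expect. If mitochondria load it differently, these samples won't reveal it.

Finally, I'll size the culture from the pilot, as even aerobic yields can be around an eighth of ISCA2's. Unless the pilot favors the chamber, I'll purify the labeled batch in air.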